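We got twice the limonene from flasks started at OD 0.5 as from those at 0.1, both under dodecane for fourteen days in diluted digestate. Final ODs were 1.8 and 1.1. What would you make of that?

Most likely you got twice the limonene because you had about twice the cells working over the fortnight. Assuming roughly linear growth, the average ODs were 1.15 and 0.6, a ratio of 1.9, which accounts for nearly all of it. Dividing by final OD gives the denser flasks only about a 20% advantage, so there's little evidence that each cell was more productive.

The thin cultures also gained less biomass, 1.0 OD units against 1.3, despite having more light per cell. If that holds across replicates, I'd suspect an early lag, since sparse cultures are more vulnerable to digestate ammonia, strong light and, in some media, dodecane.

I'd adopt 0.5 as the working inoculum and next compare 0.1, 0.5 and 1.0 in triplicate, sampling OD and limonene on days 1 and 2, then every two or three days. Blank against uninoculated digestate, which contributes its own color and turbidity. If limonene plotted against the area under the OD curve falls on one line, biomass explains the difference.

If you need thin starts to save seed culture, acclimate the preculture to digestate and keep pH near 7.5 to 8 to limit free ammonia. Dodecane tolerance on nitrate may not carry over to digestate, so compare thin flasks with and without it. If it slows growth, try delaying the overlay by about three days and judge by total limonene recovered. Thin cultures probably make little during that wait.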